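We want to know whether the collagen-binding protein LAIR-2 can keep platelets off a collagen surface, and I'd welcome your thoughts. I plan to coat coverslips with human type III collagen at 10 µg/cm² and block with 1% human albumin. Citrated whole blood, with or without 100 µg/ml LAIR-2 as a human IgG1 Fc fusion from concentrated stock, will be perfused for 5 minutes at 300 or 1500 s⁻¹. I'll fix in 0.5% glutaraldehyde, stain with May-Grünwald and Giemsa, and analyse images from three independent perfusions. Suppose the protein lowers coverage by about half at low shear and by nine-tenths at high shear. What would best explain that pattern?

Since only the treated blood receives the fusion protein, its other properties deserve the first look. At 100 µg/ml, it adds roughly 1% to the IgG already in plasma and far less to total protein, so soluble Fc or bulk protein should do little. A concentrated stock also means little dilution of the blood. Fc clustered on collagen could engage platelet FcγRIIa, but that would tend to recruit and activate platelets. To lower coverage, it would have to cause substantial clumping and platelet loss upstream, which is unlikely with unaggregated protein. An irrelevant Fc fusion in the same buffer would confirm this.

Citrate does more than prevent clotting, since lowering free magnesium and calcium weakens collagen binding by integrin α2β1. Adhesion may therefore rely more on von Willebrand factor (VWF) and GPVI, which could enlarge the inhibition somewhat, but both arms share this condition and it cannot create the effect. Albumin blocking, fixation and staining are likewise shared and offer no plausible route to a tenfold difference.

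That leaves the way platelets attach. At 1500 s⁻¹, they depend almost entirely on GPIb tethering to plasma VWF that has bound the collagen. At 300 s⁻¹, they move slowly enough for direct collagen receptors to contribute much more. LAIR-2 binds collagen at multiple sites, including the glycine-proline-hydroxyproline-rich motifs that GPVI recognises, and at your roughly micromolar concentration it could cover much of the surface.

The best explanation is that LAIR-2 really does keep platelets off by masking collagen. Obstruction of VWF binding would account for the near-complete loss at high shear, while reduced GPVI engagement, with some adhesion remaining through other contacts, would account for the halving at low shear. Coverage alone does not prove which sites are blocked, so measuring VWF binding to collagen with and without LAIR-2 is the most direct follow-up.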